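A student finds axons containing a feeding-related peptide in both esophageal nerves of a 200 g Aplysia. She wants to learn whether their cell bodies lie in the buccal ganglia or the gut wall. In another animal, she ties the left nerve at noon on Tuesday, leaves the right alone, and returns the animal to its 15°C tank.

**When should she fix the nerves?**

She should fix at noon on Friday. Expect no change after one day and unreliable changes after two. Evidence for this timing is limited, so a later sample is a useful check.

**What should she look for?**

She should seek staining loss relative to the right nerve. The buildup predicted by fast transport may never appear.

**What would a faded ganglion side mean?**

The cell bodies are mostly toward the gut, because axons fade where disconnected from them, probably through degeneration.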